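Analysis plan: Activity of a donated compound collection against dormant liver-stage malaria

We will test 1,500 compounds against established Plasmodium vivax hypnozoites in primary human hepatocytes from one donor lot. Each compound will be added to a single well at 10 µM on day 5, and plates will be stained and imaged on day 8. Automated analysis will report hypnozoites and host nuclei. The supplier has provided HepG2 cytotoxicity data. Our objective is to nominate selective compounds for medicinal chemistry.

Rationale. The endpoint reflects parasite clearance, which appears to require healthy hepatocytes. At toxic concentrations, damaged parasites often persist and counts rebound. An inhibition threshold alone could therefore reject a selective compound whose useful range lies below 10 µM.

Normalization. We will aim for 40–50 hypnozoites per vehicle well and use 200 nM nigericin as the positive control. Inhibition will be 100 × (vehicle − test)/(vehicle − positive control). Nuclei loss will be 100 × (1 − test nuclei/vehicle nuclei). HepG2 data will not replace this measurement, because they predict toxicity in these cultures poorly.

Selection. Nontoxic compounds exceeding 75% inhibition will advance. All compounds causing at least 20% nuclei loss will also be retested, with no inhibition requirement, since such a requirement would remove the very compounds whose activity is masked. If capacity is limited, this group will first be tested at 1 and 0.1 µM. We expect most of it to be nonselective.

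Confirmation. Candidates will be tested in duplicate at twelve threefold dilutions from 50 µM, with nuclei recounted. We will report CC20, the concentration causing 20% nuclei loss, or a bound where it falls outside the range.

Fitting. Points showing both toxicity and rebound will be plotted but excluded from the sigmoid fit, because they can depress maximum inhibition and distort the EC50. Rebound without host damage will prompt checks of precipitation, dispensing and segmentation.

Nomination. A compound must inhibit reproducibly at concentrations without nuclei loss. Reductions accompanied by even 15–20% loss may be nonspecific, and a threefold ratio of toxicity to parasite EC50s will not suffice alone.

Limitations. Suspected slow-clearing compounds will be reassessed at days 12–20. The rebound is known from one platform, and its mechanism, typical size and the yield of retesting remain uncertain. We will therefore report where it occurs in our curves and how many toxic compounds prove selective.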